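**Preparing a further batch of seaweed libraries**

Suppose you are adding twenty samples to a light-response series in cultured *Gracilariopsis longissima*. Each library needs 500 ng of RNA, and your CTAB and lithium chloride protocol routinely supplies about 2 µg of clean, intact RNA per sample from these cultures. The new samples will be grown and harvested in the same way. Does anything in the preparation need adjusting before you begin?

**When extraction needs changing.** CTAB can leave you short of usable RNA in this species and in *Gelidium vagum*. In both, phenol-free guanidine lysis followed by a silica column produces severalfold more, with greater integrity, for reasons that have yet to be pinned down. It is the method to start with when setting up work on an agar producer, and the one to try when CTAB preparations are too scant or degraded for libraries.

**What applies here.** Your preparations are already clean and intact, and they provide about four times the required input. There is no shortage to correct. Additional RNA would stay in the freezer, while changing methods partway through the series could introduce a technical difference between the earlier and later samples.

**Action.** Keep the tissue amount, buffer and precipitation conditions as they are. Include the precautionary DNase step, and check quantity and integrity as you would for any batch. Extract all twenty samples with your existing CTAB protocol and proceed to library preparation.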